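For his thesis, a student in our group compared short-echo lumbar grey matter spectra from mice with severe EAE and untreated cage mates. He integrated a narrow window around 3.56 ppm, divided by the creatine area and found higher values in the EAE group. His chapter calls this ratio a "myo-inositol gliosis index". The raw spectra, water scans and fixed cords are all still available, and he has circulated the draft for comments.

The index claims more than the measurement can show. Its window contains glycine as well as myo-inositol, and glycine appears to predominate in this part of the mouse cord. Narrowing the window cannot isolate either, because the lines are wider than the gap between them. As it stands, the result is a probable glycine increase to which myo-inositol may contribute.

He should replace integration with a fit containing both metabolites, matched to his sequence and extending to 4.2 ppm. A second fit without glycine will show whether it is needed to account for the 3.45–3.65 ppm region. He should count the mice in each group with Cramér-Rao bounds no worse than about 15%. If myo-inositol rarely qualifies, no conclusion about its change is possible. The water scans will reveal whether creatine held constant.

Higher glycine would indicate altered amino acid metabolism in the inflamed cord, although the supporting evidence is slim and his controls cannot exclude an adjuvant effect. For gliosis, he should stain those fixed cords for astrocytes and microglia.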